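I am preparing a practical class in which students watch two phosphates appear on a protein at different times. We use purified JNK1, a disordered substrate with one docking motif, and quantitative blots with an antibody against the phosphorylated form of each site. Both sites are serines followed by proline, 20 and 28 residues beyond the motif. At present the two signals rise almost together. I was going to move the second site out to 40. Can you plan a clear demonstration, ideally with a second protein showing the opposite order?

Change the second serine to threonine and leave it where it is. JNK1 is fairly indifferent to spacing from about 13 to 43 residues downstream, so your proposed move would probably leave the signals overlapping. What chiefly sets the pace there is the acceptor, serine being the quicker, together with the surrounding sequence.

1. Retain both sites on the C-terminal side of the motif. On the other side, phosphorylation is so slow that it may never finish.

2. Make protein A with serine at 20 and threonine at 28, and protein B with the opposite arrangement. Keep both prolines.

3. Choose similarly efficient flanks, since a favourable context can put a threonine ahead of a serine. Identical flanks could defeat your antibodies, so retain the differences they need.

4. Validate detection with an alanine mutant of each site. An antibody to phosphoserine may miss phosphothreonine, so you may need new ones. Convert signals to occupancy using fully phosphorylated standards.

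5. Collect a time course and fit each site to p(t) = 1 − exp(−kt). Confirm that both approach completion. The slower one needs about 3/k_slow to reach 95%, which sets the length of the class.

6. Calculate r = k_fast/k_slow for each protein. When the leading site is 90% full, the other stands at 1 − 0.1^(1/r). That is 68% for r = 2, a poor demonstration, and 21% for r = 10.

7. If B keeps A's order, equalise the flanks further or move each acceptor together with its flanks.

8. Look for lags, and for altered rates in the alanine mutants. Without either, you can teach that the sites react independently and that r/(1 + r) of molecules take the fast site first.

Run a pilot before term. Clean reversal is a prediction drawn largely from one scaffold, and findings elsewhere are mixed. Including your position-40 construct will check the spacing claim.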